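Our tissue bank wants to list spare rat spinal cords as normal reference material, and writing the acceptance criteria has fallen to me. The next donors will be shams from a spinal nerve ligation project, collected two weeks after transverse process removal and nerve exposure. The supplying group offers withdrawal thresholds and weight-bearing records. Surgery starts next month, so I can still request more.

Both records could look normal while the operated-side paw still overreacts to painful force, because neither grades reactions above threshold.

I will request testing of both hind paws before surgery and on day 14, alongside age-matched naive rats. Each filament, from about 0.008 to 100 g, gets five applications at least five seconds apart. Scores run from 0 to 4 for nothing, contraction, withdrawal, moving away, and licking or biting.

For each session, I will take the area under max(mean score − 1.2, 0), from the force that scored 1.2 preoperatively to the strongest filament. Then I will compare sham and naive changes in area, both signed and with negatives zeroed.

The label "recovered" requires a confidence interval for that difference that excludes a meaningful excess, judged from naive retest variation. Otherwise I will write "surgical control." We should bank naive cords either way.

Support for this lingering hyperalgesia is limited and varies between laboratories, so I will check our supplier's animals before assuming anything.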